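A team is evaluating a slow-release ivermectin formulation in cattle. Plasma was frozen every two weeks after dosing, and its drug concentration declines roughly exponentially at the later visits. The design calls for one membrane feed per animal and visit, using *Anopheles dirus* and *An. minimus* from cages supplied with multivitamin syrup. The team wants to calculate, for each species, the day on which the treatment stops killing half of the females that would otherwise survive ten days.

Each death count arises from background mortality and drug action together. If a fraction b dies anyway, then at meal concentration C and slope h:

mortality = b + (1 − b) × C^h / (LC50^h + C^h).

During the decline, C = C0 × exp(−kt), where C0 is the concentration at the start of that phase and k is its rate constant. Drug-induced killing reaches one half at t = ln(C0/LC50)/k. If assay conditions multiply the LC50 by r, the endpoint therefore moves by −ln(r)/k. A twofold error shifts it by a whole half-life.

Feeding plasma instead of whole blood makes r greater than one in *An. dirus* and less than one in *An. minimus*. At matched concentrations, the effect would seem too short for the first and too long for the second. At C = 0, the LC50 drops out of the equation, so controls cannot expose this. Prolonged vitamins also raise r in *An. dirus*, costing roughly three-quarters of a half-life.

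Since no common r exists, the procedure must bring it close to one:

1. Add fresh, compatible red cells to the thawed plasma to reach a hematocrit of 0.35. Frozen whole blood is no alternative, because few females accept it.
2. Calculate C as plasma concentration × 0.65, since the added cells bring no drug.
3. Test reconstituted against fresh blood at matched, partly lethal concentrations in each species, because equivalence is unconfirmed. Prepare spikes in compatible plasma in amber glass, adding one part to 99 parts blood.
4. Supply 5% multivitamin syrup with 5% sucrose for 48 hours after emergence, then 10% sucrose, renewing cotton daily. This appears to lower b while changing r only slightly.
5. Allow only water for 16–20 hours, feed at 5–7 days old, and score engorged females for ten days on 10% sucrose.
6. Fit each species separately and solve for t.

These choices rest on spiked meals and few colonies, so initially check b and the LC50 against sucrose-only females from the same cohort.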